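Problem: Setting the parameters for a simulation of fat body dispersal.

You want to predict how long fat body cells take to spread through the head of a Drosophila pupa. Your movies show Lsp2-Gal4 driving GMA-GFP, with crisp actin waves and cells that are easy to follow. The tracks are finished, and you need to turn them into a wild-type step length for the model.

First remeasure speed with LifeAct-GFP, which does not significantly change it with this driver. GMA-GFP alters speed, apparently downwards, so your model could predict late arrival. Crisp waves and earlier use in fat body offer no assurance, because GMA-GFP acts without the visible actin defects that accompany slowing by Utrophin-GFP.

LifeAct is not proven inert, so track nuclear mCherry with and without it under matched conditions. Average within pupae and calculate bias as reporter speed divided by control speed, minus one. If that is tolerable, multiply the new speed by your time step.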